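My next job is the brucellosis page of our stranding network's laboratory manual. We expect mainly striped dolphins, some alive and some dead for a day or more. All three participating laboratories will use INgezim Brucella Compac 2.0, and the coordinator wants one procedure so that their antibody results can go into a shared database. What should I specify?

I will specify, provisionally, a final serum dilution of 1:20 with the 40% cut-off. Simply pointing people to the insert would put false cases in our database. Its livestock dilutions make zoo dolphins considered free of the disease look positive, about a quarter of them at 1:5 and one in fifteen at 1:10. Those reactions are gone at 1:20, where culture-positive striped dolphins continue to react. I also need to warn against stretching a scarce sample to 1:40, at which an infected dolphin can pass as negative.

The bench instructions are short. Mix 5 µL serum with 95 µL diluent, complete the assay, and take the optical density at 450 nm. Percent inhibition is 100 × [1 − (sample OD / negative control OD)].

Degraded carcass sera and the occasional other dolphin species get the same dilution. I want serum condition logged, a reserve aliquot frozen, and a reminder that one negative does not exclude early infection. The 1:20 instruction goes at the top of the page for all three laboratories.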